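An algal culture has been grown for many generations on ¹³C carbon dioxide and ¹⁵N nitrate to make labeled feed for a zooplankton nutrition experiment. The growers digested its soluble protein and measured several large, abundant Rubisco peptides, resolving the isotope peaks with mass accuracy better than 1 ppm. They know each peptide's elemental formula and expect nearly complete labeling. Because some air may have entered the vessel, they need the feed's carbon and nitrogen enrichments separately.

Under uniform labeling, each atom is an independent draw from its element's isotopes. Joining two pieces with probabilities p and q therefore gives probability pq at mass m₁ + m₂. Collecting all pairs of one nominal mass yields a peak of abundance P = Σpq, centered at M = Σpq(m₁ + m₂)/P. Adding atoms successively and pruning negligible terms builds the whole pattern. This is the direct calculation that emass performs.

Less ¹³C can be offset by more ¹⁵N with little change in the heights. The distinction lies mainly in M, because the two isotope shifts differ by 6.3 mDa, so predictions must hold to 1 ppm.

That rules out trusting isotopicdist with new abundances alone. Its defaults suit natural material, and heavily labeled peptides can land over 5 ppm astray, well beyond this instrument's error. Neither the size nor the cause is firmly established, so verify that your simulated mean equals the sum of the abundance-weighted atomic masses.

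Finally, scan both enrichments down to 0.1 percentage point, with each pattern's tallest peak set to 100. Pair peaks within 1 ppm, count missing observations as zero, and choose the smallest root-mean-square intensity difference.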